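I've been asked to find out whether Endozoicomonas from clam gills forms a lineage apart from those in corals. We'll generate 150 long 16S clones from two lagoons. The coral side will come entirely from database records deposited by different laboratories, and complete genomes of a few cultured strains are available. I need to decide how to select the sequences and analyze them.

The two sides of this comparison will be collected separately, and each record captures just one of several gene copies in a cell. If a genome holds distinct versions, two collections can differ merely in which versions they caught. Should our clam clones favour one and the coral records another, I'd get a handsome split and wrongly credit the hosts. A mixture on both sides could instead break up a real clam lineage.

Endozoicomonas is known to carry divergent 16S paralogs in some strains, so tidying only our own data would be useless. I'll take records of 1,400 bases or more and align them, with our clones, against the separate copies from those genomes. Clones alone couldn't tell me whether variants were paralogs or cohabiting strains. Differences that recur between copies within strains will define the types, and every sequence gets typed or set aside. Around a third may miss the dominant type, so I'll tally what remains for each host and compare only within a type.

After realigning, I'll run parsimony, likelihood and Bayesian inference. As roughly two-thirds of splits can still vary between methods, I'll report a clam lineage only if all three recover it, ideally from both lagoons.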